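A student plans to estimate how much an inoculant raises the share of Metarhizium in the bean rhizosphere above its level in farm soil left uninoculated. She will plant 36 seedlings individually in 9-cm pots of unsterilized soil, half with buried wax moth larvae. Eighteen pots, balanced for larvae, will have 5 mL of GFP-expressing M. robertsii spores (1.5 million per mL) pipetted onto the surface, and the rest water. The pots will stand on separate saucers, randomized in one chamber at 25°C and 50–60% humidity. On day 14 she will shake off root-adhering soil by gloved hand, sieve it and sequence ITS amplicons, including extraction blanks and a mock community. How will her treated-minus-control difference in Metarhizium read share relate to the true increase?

Comparing amplicon shares between treated and control pots works best for organisms that stay where they are put and release their DNA readily. Metarhizium deserves a check on both counts, because it makes tough, dry conidia and can multiply enormously on insects.

The first risk is spread into the controls, which would shrink the difference. An infected wax moth larva can yield very roughly a hundred million conidia or more, far above the 7.5 million applied per pot. However, the cadavers should be buried, the chamber air is too dry to favour exposed sporulation, and separate saucers prevent shared drainage. Losing even a tenth of the effect would require controls to acquire a tenth of the treated pots' added share, which stray spores are unlikely to achieve in 14 days. Gloves and sieves offer a more direct route, and one that extraction blanks would miss, but a milligram carried into a gram of soil transfers only about 0.1% of the source concentration. Cadaver fragments are the exception and should be kept off the sieve.

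The second risk is unequal recovery. Conidia resist gentle lysis, and ITS copy number varies among fungi. Bead beating largely addresses lysis, and a mock community containing Metarhizium would reveal major bias. Native Metarhizium contributes to both arms, so it belongs in the baseline.

The difference should therefore be a reasonable estimate of the true increase in ITS share, with any cross-contamination making it slightly low. It does not measure biomass or viable spores. She should change gloves, decontaminate sieves between pots and report the contrast separately with and without larvae.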